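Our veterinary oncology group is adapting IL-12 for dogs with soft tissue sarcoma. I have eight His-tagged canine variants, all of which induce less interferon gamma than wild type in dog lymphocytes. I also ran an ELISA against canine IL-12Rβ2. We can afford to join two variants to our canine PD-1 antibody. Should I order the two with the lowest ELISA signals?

Hold the order until you have stained whole cells. Your ELISA misses attachment through IL-12Rβ1, and a variant that still attaches is unlikely to benefit from an antibody anchor.

Run anti-His flow titrations of all eight, unfused, beside wild type on activated dog T cells expressing both chains, subtracting background from receptor-negative cells. Pick two with severely reduced binding that still induce interferon gamma at high doses. I am extrapolating from sparse mouse and human evidence, so check that each PD-1 fusion outperforms an irrelevant-antibody counterpart only on PD-1-positive cells.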